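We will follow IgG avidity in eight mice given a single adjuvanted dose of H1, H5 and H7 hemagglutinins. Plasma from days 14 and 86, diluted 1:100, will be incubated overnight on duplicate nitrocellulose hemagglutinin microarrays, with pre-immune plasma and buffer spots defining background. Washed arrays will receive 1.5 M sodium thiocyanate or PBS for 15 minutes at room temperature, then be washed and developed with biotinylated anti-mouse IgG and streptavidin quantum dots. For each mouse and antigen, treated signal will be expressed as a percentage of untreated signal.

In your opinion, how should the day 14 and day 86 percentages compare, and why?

The percentage reflects how much bound IgG survives thiocyanate, so it should track the quality of binding. At day 14, much of the IgG comes from early plasmablasts carrying few mutations. By day 86, roughly ten IgG half-lives later, that antibody has largely been replaced by the output of plasma cells selected in germinal centres. One adjuvanted dose can sustain this selection for weeks.

I would consider whether thiocyanate damages or strips the printed hemagglutinin. However, 1.5 M for 15 minutes is fairly mild, and nitrocellulose holds protein tightly. Both dates also face the same antigen loss. For illustration, losing 20% of the epitopes would turn retentions of 40% and 80% into 32% and 64%, preserving the comparison. Erasing the difference would take near-total damage or strongly selective loss of the epitopes recognised late, and neither is likely here.

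Saturation also deserves a look. Roughly 0.1–1 mg/mL of specific IgG, diluted 1:100, supplies 100–1,000 ng per 100 µL, against a nanogram or less of antigen per spot. Overnight, the spots may therefore fill on both dates. But free antibody is washed away before the challenge, so there is no reservoir to replace what is eluted, and a spot full of weak binders still loses more. Crowded quantum dots could compress the gap, but hiding it would require the treated spots to remain at the detection ceiling too. Keeping the scans below saturation is a sensible precaution.

I expect the day 86 percentages to be clearly higher than those at day 14 for H1, H5 and H7, because affinity maturation yields IgG that better resists elution. The size of the rise may differ among antigens, and it can appear even if the untreated signals barely change.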